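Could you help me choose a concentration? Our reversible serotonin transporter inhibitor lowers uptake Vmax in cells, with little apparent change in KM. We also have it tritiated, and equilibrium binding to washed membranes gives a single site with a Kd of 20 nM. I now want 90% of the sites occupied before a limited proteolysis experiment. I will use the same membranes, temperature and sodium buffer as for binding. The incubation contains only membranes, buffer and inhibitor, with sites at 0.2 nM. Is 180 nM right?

Uptake curves like yours arise when an inhibitor can bind both the resting transporter and the states populated during transport. Serotonin makes the transporter accumulate facing inward, so a compound favoring that state can gain severalfold in potency while its effect on KM stays within the noise. Predicting inhibition of uptake would therefore require IC50 measurements at low and high serotonin.

Your incubation, however, contains no serotonin. There is no substrate to redistribute conformations, and you measured Kd directly under the conditions you will use. The ordinary binding equation applies.

1. Start from occupancy = [I]/(Kd + [I]). For 90% occupancy, the free concentration must be nine times Kd, which is 180 nM.
2. Treat added inhibitor as free inhibitor, provided nonspecific binding is small. Sites at 0.2 nM remove a negligible amount.
3. Incubate for the time that reached equilibrium in your binding assay, and keep the inhibitor at that concentration during digestion.
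4. Digest a vehicle sample alongside it.

Go ahead with 180 nM.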